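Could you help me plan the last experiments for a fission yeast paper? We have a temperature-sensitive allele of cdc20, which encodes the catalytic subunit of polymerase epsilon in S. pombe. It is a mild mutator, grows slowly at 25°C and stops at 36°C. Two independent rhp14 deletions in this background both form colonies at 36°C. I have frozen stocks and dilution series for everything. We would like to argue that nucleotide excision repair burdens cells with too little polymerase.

Your argument assumes that the double mutants still have too little polymerase, so test that before anything else. A slow-growing mutator supplies its own suppressors and selects them, potentially at 25°C too. If one stabilizes Cdc20, the strain will grow regardless of rhp14. Both of your isolates were under that pressure, which is why their agreement cannot settle the matter.

1. Thaw the stocks used for the dilution series, including wild type and cdc20 alone. Grow them at 25°C and move them to 36°C. Use a pilot time course to find when the single mutant loses Cdc20, then harvest all strains at that time and immunoblot with a loading control. If the protein never declines, it may be stable but inactive, and you must rely on the genetics below.

2. Read each double against the single mutant, taking even a modest increase seriously. Where Cdc20 has returned, describe the growth as accompanying restored polymerase and hold back the repair model.

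3. Delete rad13, the counterpart of budding yeast RAD2, in the cdc20 background. Avoid rad16 and swi10, which also serve in recombination. If losing rad13 gives no benefit, excision repair probably does not explain your plates.

4. Dissect new tetrads and score the doubles promptly. Should most die, suspect suppression in the few survivors and blot those as well. A Cdc20 degron would let you test the interaction without this allele.

5. Trace the cause before using the word suppressor, since the deletion could itself affect polymerase levels. Backcross each isolate to see whether growth separates from the deletion, reintroduce rhp14, and sequence cdc20.

Make your argument if Cdc20 remains scarce, rad13 deletion also helps, and the rescue tracks the rhp14 deletion and is lost on complementation. You need the crosses even with a reassuring blot, which cannot reveal restored activity or a bypass.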